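When does a weak response belong to the specimen, and when to the liquid around it?

Some antibodies against plant cell walls label faintly in the salty buffer that suits others, probably because salt loosens their grip on wall sugars. A plentiful target can then seem scarce. Staining adjacent sections at lower salt helps to distinguish the explanations.

Enzymes that assemble iron-sulfur clusters work slowly in ammonium acetate, the usual buffer for watching them by mass spectrometry, possibly because acetate competes for iron. Clean spectra give no warning. Both errors come from treating a major component of the solution as inert.

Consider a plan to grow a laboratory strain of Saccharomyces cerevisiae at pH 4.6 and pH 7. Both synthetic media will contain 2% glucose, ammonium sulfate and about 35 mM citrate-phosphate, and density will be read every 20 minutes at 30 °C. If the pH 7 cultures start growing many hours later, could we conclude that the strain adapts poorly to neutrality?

The buffer's concentration is never varied, and a substance present in bulk can exert effects that would be negligible in traces. Here the buffer corresponds to the salt or acetate, and delayed growth to the faint stain or slow reaction. Equal amounts need not be equally harmless: this concentration is tolerated at pH 4.6 but causes a long lag at pH 7. The reason is unknown. We would risk blaming neutrality for a delay that depends on the buffer.

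Dilution alone weakens pH control, so change the nitrogen too. Pure urea can slow growth considerably and pushes pH up, whereas 2.5 g/L each of urea and ammonium sulfate maintains growth with little drift. Use 9.4 mM Na₂HPO₄ with 5.3 mM citric acid for pH 4.6, and 16.5 mM with 1.8 mM for pH 7. Filter-sterilize, and repeat the comparison, measuring pH at the start, midway and at harvest.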